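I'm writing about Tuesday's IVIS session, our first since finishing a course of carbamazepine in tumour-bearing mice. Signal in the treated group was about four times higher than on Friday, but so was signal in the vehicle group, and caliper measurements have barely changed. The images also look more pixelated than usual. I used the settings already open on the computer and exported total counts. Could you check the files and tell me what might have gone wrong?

I don't have the files here, but my best bet is that Tuesday's session used someone else's settings, including higher binning. That would explain the pixelation, and a similar jump in both groups with steady calipers points to the measurement. Going from binning 4 to 8, or 8 to 16, gives about four times the counts per pixel. Binning alone shouldn't greatly change counts summed over the same region, though, so if your totals rose fourfold, check exposure and aperture too. Going from f/2 to f/1 would do it.

The data are probably recoverable. Open both sessions in Living Image and compare binning, exposure, f-stop and field of view in the image information. Switch the units from counts to radiance, apply matching ROIs and export total flux in photons per second, which corrects for those settings. Put the images on the same colour scale as well. If the jump disappears, you have your answer. Check for saturation, since clipped pixels can't be rescued by conversion, and those mice would need reimaging.

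If the rise survives in total flux, look next at luciferin. A fresh stock, different dose or different delay after injection can shift every animal together, and Friday could have been the low session, so compare both with earlier ones. Carbamazepine withdrawal wouldn't explain the vehicle group, and fourfold growth is unlikely with unchanged calipers, unless the signal comes from outside the measured tumours.

If doubt remains, reimage a few mice from each group with fresh luciferin at 150 mg/kg intraperitoneally, taking images every two to three minutes for about half an hour to find the plateau. Use that delay from then on, with auto-exposure or your own saved settings, aiming for peak counts between 600 and 60,000. Image treated and vehicle mice together so that any session effect falls on both.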